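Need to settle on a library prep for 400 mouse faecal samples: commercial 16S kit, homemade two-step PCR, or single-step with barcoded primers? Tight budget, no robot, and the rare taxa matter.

Go with homemade two-step PCR on V4. It needs just one tailed primer pair plus reusable indexes, and keeping barcodes out of the first PCR avoids barcode-specific amplification bias.

- Amplify about 5 to 10 ng of DNA in 25 µl for 20 to 25 cycles, using the fewest that give enough product. One reaction per sample is enough.
- Choose a high-fidelity mix that makes few chimeras, since those that escape filtering look like rare taxa. Advertised fidelity doesn't predict this. Try KAPA HiFi, or AccuPrime if yield or primer dimers are a problem. Rates vary with conditions, so check a mock community against its known sequences first.
- Clean with 0.8× beads, then index for eight cycles. Use unique dual indexes, because misassigned reads also look like rare taxa, and ask whether your core sells aliquots.
- Clean again, quantify with a plate fluorescence assay and pool evenly. A multichannel pipette and plate magnet make five plates manageable.
- Aim for 50,000 to 100,000 reads per sample, or 20 to 40 million in total before PhiX and filtering losses.

Single-step is better if you can borrow a barcoded primer set, since it halves the handling and reduces opportunities for cross-contamination. Buying hundreds of long primers for one study usually wipes out the saving. A kit makes sense mainly when time is tighter than money.

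Randomise cages and treatments across plates, and put an extraction blank, a PCR blank and a mock community on each. Repeat a dozen samples as well, so you can see the abundance below which detection stops being reproducible.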